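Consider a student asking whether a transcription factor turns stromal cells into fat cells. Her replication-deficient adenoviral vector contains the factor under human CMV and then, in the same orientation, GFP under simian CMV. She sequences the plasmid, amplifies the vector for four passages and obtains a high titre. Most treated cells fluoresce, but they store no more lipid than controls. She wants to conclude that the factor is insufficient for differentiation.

That conclusion requires proof of delivery. Although only about 61% identical, these promoters can recombine, nearly eliminating the intervening gene within three passages while sparing GFP and growth. How often this happens is poorly established, so she should compare digests of purified viral DNA and plasmid, looking for a weakened factor fragment. Dividing the viral factor/backbone qPCR copy ratio by the plasmid's then gives the maximum intact fraction. If loss is substantial, she should pair CMV with unrelated EF1α, use different polyadenylation signals, verify the new stock and repeat the experiment.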